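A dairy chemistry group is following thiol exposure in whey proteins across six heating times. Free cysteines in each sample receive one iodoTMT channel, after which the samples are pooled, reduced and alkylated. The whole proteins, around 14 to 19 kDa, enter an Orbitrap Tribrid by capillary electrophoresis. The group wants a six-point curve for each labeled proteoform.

Every curve requires sequence fragments and six reporters. Whole proteins give the former at modest energy and the latter efficiently only at much higher energy, however they were separated. Stepped HCD at 30/40/50% may thus complete just a quarter of labeled identifications, despite sound ratios. Two energy requirements imply two scans, so acquire 25% CID for identity and 80% HCD for reporters. Expect roughly twice the curves, with completeness still only near 60%. These estimates come mainly from bacterial lysate, so count complete reporter sets in a whey pilot.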